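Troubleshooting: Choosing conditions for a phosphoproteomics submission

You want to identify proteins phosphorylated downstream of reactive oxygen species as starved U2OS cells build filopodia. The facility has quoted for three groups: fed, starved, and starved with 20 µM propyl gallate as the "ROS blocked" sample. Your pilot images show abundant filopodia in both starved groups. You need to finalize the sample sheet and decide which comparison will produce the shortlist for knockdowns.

**Likely problem:** Your "blocked" group may be receiving extra signal. Propyl gallate enhances starvation-induced filopodia in these cells, probably by acting like superoxide dismutase and generating extracellular H₂O₂. A shortlist of sites that it suppresses could discard the very proteins you want.

**Fix:** Validate the groups by imaging before you submit lysates.

1. Use LifeAct without antioxidant antifades. Avoid fascin overexpression, which can raise counts.
2. Wash twice, then incubate for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. Add glucose back to one dish to distinguish glucose loss from serum loss.
3. Run starvation with and without 60 µg/mL catalase, which removes H₂O₂ from the medium. Your choice of blocked sample depends chiefly on this comparison. Heat-inactivated enzyme controls for the added protein.
4. Run complete medium with and without 0.2 mM H₂O₂ for the same period.
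5. Test propyl gallate under fed, starved, and starved plus catalase conditions, with matched ethanol. If catalase abolishes an increase, peroxide probably caused it.
6. Measure number and length separately. For each independent experiment, enter mean counts into (starved − starved with catalase) / (starved − fed). A value near one indicates nearly complete inhibition.

**Decision:** If catalase suppresses induction and peroxide reproduces it, submit fed, starved, starved plus catalase, and fed plus H₂O₂ groups. Wash off the added proteins before lysis. Prioritize sites that rise with starvation, fall back with catalase, and rise with peroxide. If catalase does nothing, intracellular ROS remain possible, but you still lack a validated blocked sample and should postpone submission.

**Caution:** Support for this behavior is narrow, so check the enhancement's size in your pilot. Neither the dismutase mechanism nor an NADPH oxidase source is proven, and propyl gallate might also release H₂O₂ as it oxidizes in medium.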